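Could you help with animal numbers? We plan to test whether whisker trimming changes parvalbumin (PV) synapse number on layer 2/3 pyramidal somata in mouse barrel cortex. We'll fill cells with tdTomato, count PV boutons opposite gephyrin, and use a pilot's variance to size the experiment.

Before sizing anything, notice that each event needs one particular signal to be recorded. Events without it vanish, and any variation in the signal enters your data. Fisheries analysts who recognise port calls only by positions sent from port miss visits when transmitters fall silent.

Gephyrin is your transmitter. The pilot could mix scaffold variation with synapse variation, and extra mice would only make a biased answer more precise.

About 20–35% of somatic inhibitory synapses can lack detectable gephyrin, particularly small ones. Other labs' results are mixed, so use the pilot to check. Find PV/VGAT boutons touching the soma with gephyrin hidden, and accept those with GABA-A receptor α1 between bouton and cell, validating distances against shifted-channel controls. Score gephyrin afterwards, and calculate animal numbers from the between-mouse variance of receptor-confirmed counts.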